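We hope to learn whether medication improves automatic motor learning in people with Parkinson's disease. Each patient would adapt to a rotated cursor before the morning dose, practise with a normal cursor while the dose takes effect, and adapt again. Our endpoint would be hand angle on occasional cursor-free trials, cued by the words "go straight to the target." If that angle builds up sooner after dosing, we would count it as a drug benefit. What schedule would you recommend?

Your medicated test is always a second exposure, and repetition changes these measures without any drug. In healthy adults, aftereffects are about 3–5° smaller after washout with feedback, yet interleaved probes can build up slightly sooner. The probe finding comes from borderline results examined after the fact. Even so, assume both apply to your patients, because you could otherwise report a benefit from the probes, or harm from the aftereffect, when the medication did nothing.

The comparison groups matter most. Randomize patients to take their dose either between exposures or after testing, as their clinician permits, with identical timing. Also include a group that adapts only once, after dosing and an equal amount of normal-cursor practice. Such practice suppresses later adaptation by itself, and this group separates its effect from that of earlier exposure.

Then replace the rotation and probes with a task that never asks patients to switch between aiming and reaching straight:

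1. Arrange four targets, each visited once in a cycle. Record baseline for 10 cycles with the cursor hidden and 10 with it accurate.
2. For 100 cycles, lock the cursor's direction 15° from the target. Ask patients to disregard it and move directly to the target.
3. Hide the cursor for 10 cycles to obtain the aftereffect.
4. Give 60 washout cycles. Flip the offset until median hand direction holds within 5° of the target for six cycles, then restore the true cursor for at least 30.
5. Run the locked-cursor and aftereffect blocks again, keeping the rests around them the same.

Score cycles 3–7, the closing ten cycles of each exposure, and the first cycle of each aftereffect. Take the difference between the dosed and delayed-dose groups, in their change across exposures, as the drug's effect on recalibration, and register that as your endpoint.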